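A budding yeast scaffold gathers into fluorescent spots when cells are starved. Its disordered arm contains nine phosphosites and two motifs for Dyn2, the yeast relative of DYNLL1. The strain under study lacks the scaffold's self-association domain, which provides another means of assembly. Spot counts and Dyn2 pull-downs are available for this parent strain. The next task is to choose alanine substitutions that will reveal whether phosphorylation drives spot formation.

An alanine substitution both prevents phosphorylation and changes a side chain. Partners in this family grip about eight residues, so side-chain changes can cost binding energy even outside the three-residue anchor.

A cost ΔΔG multiplies the dissociation constant by exp(ΔΔG/RT). If costs at two jointly engaged motifs roughly add, two threefold penalties become about ninefold. Without self-association, assembly may then fail despite residual binding. Lost spots therefore need not imply a phosphate requirement.

It follows that the main mutant must avoid these costs. Preserve each anchor, at least five upstream residues, a small downstream margin and any borderline sites, and mutate the remaining sites. Normal spots then clear only those removed.

To expose the costs, mutate protected sites separately, singly and combined. Compare binding and spots against parent and anchor-disabled strains, all lacking self-association.

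This model is unproven for your scaffold. Test it by measuring binding before and after kinase activation, then comparing unphosphorylated wild-type and mutant fragments. Unchanged binding on activation, with weaker binding by mutant fragments, indicates a damaged contact.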